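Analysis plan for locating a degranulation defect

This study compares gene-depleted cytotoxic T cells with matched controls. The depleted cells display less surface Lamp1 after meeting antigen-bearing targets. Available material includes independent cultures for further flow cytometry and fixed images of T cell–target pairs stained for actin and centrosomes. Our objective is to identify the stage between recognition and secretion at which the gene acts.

Lamp1 and CD69 will be measured after 90 minutes with medium, targets, drugs (10 ng/mL PMA and 1 µM A23187), or targets and drugs together. The primary outcome for each culture will be Lamp1 under combined stimulation minus Lamp1 under drugs alone.

Failed drug rescue will not itself count as evidence against the granule machinery, because bypassing TCR signalling leaves the requirement for integrin-mediated contact in place. Normal CD69, actin accumulation and centrosome position will not alter this rule.

A selective fall in the primary outcome will suggest defective contact. Lower drugs-only Lamp1 will suggest defective secretion only if controls clearly exceed background. Because our images include only successful pairs, conjugation will be scored by flow as double-positive events divided by all T cell events. Contact abnormalities will prompt ICAM-1 adhesion and DNA tension probe assays, whereas intact contact will prompt granule studies.

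Published findings are inconsistent, so we will verify integrin dependence locally by staining targets for ICAM-1 and comparing 10 µg/mL LFA-1-blocking antibody with an isotype control.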